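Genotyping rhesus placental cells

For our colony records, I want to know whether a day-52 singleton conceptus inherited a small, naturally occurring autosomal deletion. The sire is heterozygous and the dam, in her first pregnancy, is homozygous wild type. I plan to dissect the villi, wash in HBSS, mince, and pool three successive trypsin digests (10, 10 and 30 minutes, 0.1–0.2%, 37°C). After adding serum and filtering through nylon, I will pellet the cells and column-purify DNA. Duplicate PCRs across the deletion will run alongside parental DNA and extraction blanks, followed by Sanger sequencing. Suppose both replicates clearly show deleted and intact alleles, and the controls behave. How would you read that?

We can start by asking whose DNA ends up in the pellet. Dissected villi can retain maternal blood and decidua despite washing, and pooling the trypsin digests does nothing to select fetal cells. We should therefore allow for a mixture, possibly with a substantial maternal share.

Now let's take the two alleles separately. The dam is homozygous wild type, so her cells can contribute the intact allele but cannot explain the deleted one. Maternal contamination could hide a deletion by dilution, but we have detected it clearly. It does mean that the intact product is not independent proof of fetal heterozygosity, and that band strengths tell us little about dosage. Still, the dam can only transmit an intact copy, so a conceptus with the paternal deletion should be heterozygous under ordinary inheritance.

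Could the deletion come from another source? Cells persisting from earlier offspring are excluded by this being her first pregnancy. A singleton leaves only the remote possibility of an unnoticed, vanished twin, and residual sperm is not credible at day 52. Carryover from the sire's DNA or an earlier PCR is possible in principle, but clean blanks, a wild-type result from the dam and clear duplicates weigh against it. Sequencing across the junction distinguishes the sire's deletion from a misprimed product.

We might also wonder whether the placenta represents the embryo. Confined placental mosaicism matters mainly for chromosome errors and mutations arising after fertilization. This is a known paternal variant, and its independent appearance in the placenta would be extraordinarily unlikely.

I would go ahead as planned and, given that result, record the conceptus as having inherited the sire's deletion, with heterozygosity inferred from the parental genotypes. I am very confident about transmission, and maternal cells pose little risk of misleading us in this particular cross.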